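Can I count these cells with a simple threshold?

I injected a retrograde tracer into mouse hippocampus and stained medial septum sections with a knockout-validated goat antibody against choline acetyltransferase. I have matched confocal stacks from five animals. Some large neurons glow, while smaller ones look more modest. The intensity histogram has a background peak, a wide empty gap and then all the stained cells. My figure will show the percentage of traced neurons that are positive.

Best answer: Put your threshold in that gap, confirm it against negative-control sections, and divide traced positive neurons by all traced neurons in each mouse.

Uneven brightness needs investigating when you read it as more or less protein in different cell types. Even a specific antibody can get that order wrong, so such claims need an independent antibody. Your figure only asks whether each cell is positive, and your faintest stained cells clear background comfortably. Shuffling their brightness would leave the percentage unchanged, so go ahead with the staining you have.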